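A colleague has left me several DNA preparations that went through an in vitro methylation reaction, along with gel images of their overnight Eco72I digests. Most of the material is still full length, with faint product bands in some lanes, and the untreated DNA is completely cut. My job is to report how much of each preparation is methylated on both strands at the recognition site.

The missing control is DNA methylated on one strand. With Eco72I at 1.8 units per pmol for 16 hours at 37 °C, I expect complete cutting without methylation, almost none with both strands methylated, and very roughly half with either strand alone. Hemimethylated molecules thus feed both the intact and product bands. I cannot assume they are strongly protected because a methyl sits beside the cleaved bond, the catalog says "blocked", or the calculated enzyme excess is modest.

First, I will anneal synthetic oligonucleotides into unmethylated, top-methylated, bottom-methylated and fully methylated duplexes, making a set for each flanking context in the target.

Second, starting from the conditions above, I will find a digest that finishes the unmethylated control while sparing the fully methylated one. If a target has several sites, I will track units per site.

Third, I will measure h, the fraction cut, for both hemimethylated controls. A 20% polyacrylamide gel with 8 M urea will resolve the short products. It counts nicked strands as cut, so I will add a native gel wherever I am scoring double-strand breaks.

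Fourth, I will digest fresh sample aliquots under matching conditions. At one site, the cut fraction is approximately C = N + hH, with N unmethylated and H hemimethylated. Incomplete methylation lies between C and C/h, so I will report full methylation as 1 − C/h to 1 − C. If h is 0.5, a faint 6% product band allows 12% incomplete methylation, and a half-cut sample might contain no fully methylated DNA at all.

Fifth, I will check that methylation-dependent MspJI cuts the samples and spares the unmethylated control. That confirms methylation, though it cannot alone show that both strands carry it.

One half is a thinly supported gel estimate. It is also no rate ratio, since unmethylated DNA has already been used up by the endpoint. I will remeasure h whenever the conditions, substrate or enzyme change, even for an enzyme recognizing the same site.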